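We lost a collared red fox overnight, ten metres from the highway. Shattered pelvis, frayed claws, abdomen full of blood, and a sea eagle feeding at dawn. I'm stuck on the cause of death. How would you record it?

I'd record it as "blunt trauma with pelvic fracture and internal haemorrhage, probable vehicle collision", with the sea eagle noted separately as a scavenger. An abdomen full of blood means the fox was alive when injured, and frayed claws are typical of an animal scraping across tarmac. An eagle wouldn't shatter a pelvis, and ten metres is well within the distance a fox can be thrown or drag itself.

To firm up the record:

1. Skin the carcass and photograph any bruising over the hindquarters and around the fractures. Find the source of the bleeding, usually the liver, spleen or pelvic vessels. The feeding wounds should have pale edges, while bruised talon punctures would suggest the eagle reached it alive, though the collision would remain the underlying cause.
2. Check the collar's last fixes and activity data for a road crossing and an abrupt stop. Allow for the mortality signal's delay and for the eagle moving the body.
3. Look along the road for blood, hair or vehicle fragments, which would justify upgrading to "confirmed".
4. Note body condition and freeze some liver. Rodenticide testing is worthwhile if there is also bleeding away from the injuries, and a radiograph if you find anything resembling a shot wound.

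For the survival analysis, code it as road mortality.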